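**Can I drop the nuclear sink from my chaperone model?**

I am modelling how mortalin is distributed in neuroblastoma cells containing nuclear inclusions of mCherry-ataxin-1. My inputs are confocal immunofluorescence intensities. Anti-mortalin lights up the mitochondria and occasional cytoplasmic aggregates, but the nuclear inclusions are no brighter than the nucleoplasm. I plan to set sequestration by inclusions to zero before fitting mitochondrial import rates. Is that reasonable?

**Best answer**

Keep that term until your antibody has detected fluorescent mortalin inside those inclusions. Even staining cytoplasmic aggregates is no guarantee, and anti-mherry staining would establish only penetration.

Coexpress GFP-mortalin lacking its mitochondrial presequence but retaining the epitopes. Run your usual stain in far-red, checking that it recognises diffuse fusion. In each channel, calculate (inclusion − background)/(nearby nucleoplasm − background). Matching enrichment justifies treating endogenous sequestration as undetectable. Enrichment in GFP alone, or in neither channel, leaves it unknown, and entering zero could bias your rates. This failure is sparsely documented, so test your own antibody.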